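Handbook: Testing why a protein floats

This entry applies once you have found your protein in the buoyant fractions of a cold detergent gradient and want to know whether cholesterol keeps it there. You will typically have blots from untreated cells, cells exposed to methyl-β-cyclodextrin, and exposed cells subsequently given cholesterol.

Calling a rescue proof of cholesterol loss can misidentify the cause. Mild treatment can reversibly displace proteins while other lipids fall and bulk cholesterol stays level.

1. Quantify cholesterol, phosphatidylcholine and sphingolipids in every condition, because cyclodextrin extracts all three.
2. Calculate 1 − treated/vehicle from amounts per milligram of protein, because percentages distort losses.
3. If other lipids fall, report "cyclodextrin-sensitive and reversed by cholesterol loading," because add-back may merely compensate.
4. Check each cell line yourself, because findings differ between laboratories.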